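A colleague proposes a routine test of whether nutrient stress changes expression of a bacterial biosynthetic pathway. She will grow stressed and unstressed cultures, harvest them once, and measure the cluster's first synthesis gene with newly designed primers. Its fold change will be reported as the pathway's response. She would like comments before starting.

Each expression reading comes from one stretch of RNA, and neighbouring stretches need not agree. For one Microcystis strain short of nitrogen, microcystin per cell decreases while the cluster's RNA-seq readings include rises, falls and no detectable change. Her cluster's behaviour is unknown, so her result, particularly a negative one, would describe only the gene assayed. Broader sampling has yet to be weighed against cheaper designs, but with no validated marker, she should follow every gene by strand-specific sequencing, together with product per cell, daily through stress and recovery.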